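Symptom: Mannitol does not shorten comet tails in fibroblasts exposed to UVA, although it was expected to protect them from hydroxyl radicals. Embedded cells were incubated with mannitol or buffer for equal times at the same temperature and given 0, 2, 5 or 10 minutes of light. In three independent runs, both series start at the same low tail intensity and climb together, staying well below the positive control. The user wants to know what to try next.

Read this as no protection under these conditions.

That reading is unsafe when a scavenger damages cellular DNA unaided. Carboxy-PTIO, for instance, protects plasmid but can put lymphocytes at roughly 60% comet damage with or without plasma exposure. It appears harmless in some other cells and assays, so each laboratory needs to look at its own unexposed slides. Here, the zero-minute mannitol slides had the full incubation and match buffer. The reagent is adding no detectable damage, and ordinary troubleshooting can proceed.

1. Calculate protection at each time as 1 − (S − S₀)/(V − V₀), where S and V are the exposed mannitol and buffer scores, and S₀ and V₀ are their zero-minute scores. Overlapping curves give values near zero.
2. Consider uptake first, because mannitol enters cells poorly.
3. Test for an insufficient supply by raising the concentration, keeping a zero-minute slide for each new condition.
4. Try a chemically unrelated scavenger or a direct measurement before concluding that hydroxyl radicals are uninvolved.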